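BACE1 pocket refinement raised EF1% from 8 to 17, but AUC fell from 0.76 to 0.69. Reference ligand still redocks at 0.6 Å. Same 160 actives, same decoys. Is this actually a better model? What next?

It may be better for picking a few top compounds, but my bet is that it has become more specialized. Refinement probably moulded the pocket around the reference ligand, promoting similar actives while pushing others down. The 0.6 Å redock can't distinguish these possibilities, since a pocket refined around a ligand should accept it.

Start with the scores you already have. Plot each active's rank before against after, coloured by scaffold and similarity to the reference. Gains confined to close analogues suggest overfitting, while gains across several series suggest real improvement. Run a paired bootstrap too, ideally by scaffold: your EF change represents roughly 13 versus 27 actives, which one series could supply.

Then inspect the 10 to 20 biggest fallers for these causes:

- The pocket may have narrowed. Compare the flap, especially Tyr71, and the 10s loop beside S3. If softer van der Waals radii rescue the fallers, keep a more open conformation as well.
- The hydrogen-bond network may have changed. Check Asp32/Asp228 protonation and retained waters in both models, since preferred states vary by inhibitor class. Restore the original settings one at a time.
- Some actives may now return no pose. Count failures and rank them last in both runs, because dropping them distorts the comparison.

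My next run would combine the original and refined models, taking each compound's best per-model rank. If whole series are still missed, add one or two public BACE1 structures with different flap positions. Compare the ensemble with each single model using logAUC or BEDROC and the number of scaffolds in the top 1%. If these 160 actives guided refinement, use fresh ChEMBL chemotypes with charge-matched decoys, since the acidic dyad can reward almost any cation.

Use the refined model alone if its advantage holds on unfamiliar scaffolds, or if you only want analogues of the reference. For new chemotypes, I'd take the ensemble provided it keeps most of the early gain.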